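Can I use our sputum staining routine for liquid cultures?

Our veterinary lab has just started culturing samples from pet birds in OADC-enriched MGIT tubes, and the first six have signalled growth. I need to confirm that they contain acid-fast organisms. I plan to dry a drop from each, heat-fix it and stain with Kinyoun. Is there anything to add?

Add UV-C between heating and staining. Heated broth smears wash off easily, giving false negatives, but irradiation makes the medium's own albumin act as glue.

Dry a thin drop, heat at 65°C for 2 hours, then expose it uncovered, facing the bulbs, for 10 minutes in a crosslinker (about 3.5 mW/cm²). A closed biosafety cabinet's germicidal lamp also works if you allow at least 4 hours. Run a medium-only slide, since debris sticks too, and handle everything as viable. UV can weaken staining, so validate sparse samples and direct specimens separately.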